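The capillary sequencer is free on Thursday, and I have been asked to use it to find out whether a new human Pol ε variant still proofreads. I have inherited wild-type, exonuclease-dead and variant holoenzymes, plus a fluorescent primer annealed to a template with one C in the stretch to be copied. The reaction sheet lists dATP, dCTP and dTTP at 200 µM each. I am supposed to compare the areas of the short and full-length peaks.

The template needs changing first. Without dGTP, wild-type Pol ε passes C about as readily as exonuclease-dead enzyme, mostly by inserting A. Sharper peaks cannot fix that, and a defective variant could look normal.

I will order templates with a single A, G or T and withhold dTTP, dCTP or dATP, respectively. The other nucleotides stay at 200 µM, since physiological levels can erase the difference I need.

After matching the enzymes by activity with all four dNTPs, I will use a several-hundredfold excess of DNA at 37 °C and quench samples each minute for four minutes. From peak areas, percent bypass is 100 × full-length / (full-length + stalled), ignoring unextended primer. I can average the times if products accumulate, ample primer remains and the percentage holds steady. A climb suggests rebinding and calls for less enzyme or time.

Laboratories disagree somewhat about this behaviour, so Thursday becomes a pilot of both controls on all four bases. I will judge the variant only where those controls separate.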